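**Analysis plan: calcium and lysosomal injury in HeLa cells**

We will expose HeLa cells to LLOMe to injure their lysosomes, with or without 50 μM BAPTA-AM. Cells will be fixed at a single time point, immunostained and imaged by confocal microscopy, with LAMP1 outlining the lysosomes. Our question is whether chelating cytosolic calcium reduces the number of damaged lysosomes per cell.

The conventional analysis counts galectin-8 puncta and treats fewer puncta as less injury, which fails if the treatment blocks the marker itself. In human macrophages infected with *Mycobacterium tuberculosis*, 50 μM BAPTA-AM does exactly that: galectin-8 is no longer recruited, yet phagosomes are still damaged and still acquire galectin-3. The same loss is unproven for LLOMe or HeLa cells, so we will start from the macrophage approach and check it here.

1. **Conditions.** LLOMe-treated cells will receive vehicle, 50 μM BAPTA-AM or 50 μM EGTA-AM, a slower chelator that spares galectin-8 recruitment in infected macrophages. Matching wells without LLOMe will define background.
2. **Staining.** Endogenous galectin-3 and galectin-8 will be detected in the same cells, with thresholds held constant across conditions.
3. **Primary outcome.** In all arms, we will count galectin-3-positive lysosomes per cell, irrespective of galectin-8. Independent experiments will be the unit of comparison.
4. **Secondary outcome.** Galectin-8 counts will be presented on their own. Merging the markers would carry any recruitment defect into the damage estimate.
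5. **Marker check.** For each LLOMe arm, we will divide the number of double-positive lysosomes by the number of galectin-3-positive lysosomes. A collapse in this fraction under BAPTA-AM will mean that galectin-8 is under-reporting.
6. **Direct measurement.** If both markers decline, or galectin-3 is too sparse to score, we will measure leakage before claiming protection. Release of preloaded dextran will be the first assay we try.
7. **Interpretation.** Galectin-3 can miss damaged compartments, and its accuracy as a measure of the amount of damage is unsettled. An increase will therefore be described as increased labelling, with no inference of greater leakage.

If galectin-8 disappears while galectin-3 remains, we will report continuing damage with impaired galectin-8 recruitment. We will claim protection only if the direct assay shows reduced leakage.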